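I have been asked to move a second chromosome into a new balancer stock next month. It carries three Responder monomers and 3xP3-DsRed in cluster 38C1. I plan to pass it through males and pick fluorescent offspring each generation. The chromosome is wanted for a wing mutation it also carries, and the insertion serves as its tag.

This is the insertion whose DsRed cassette hides its weakening of SD-Mad drive, despite overexpressed Rsp small RNAs. If I were interpreting unchanged drive as evidence about those RNAs, I would have to excise the marker and retest.

Here, though, I only need to know which flies inherit the chromosome. Fluorescence tells me that whether or not the small RNAs work, and the absence of meiotic crossing over in males keeps the tag with the wing mutation. I will keep DsRed, sort the offspring and balance the stock as planned.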